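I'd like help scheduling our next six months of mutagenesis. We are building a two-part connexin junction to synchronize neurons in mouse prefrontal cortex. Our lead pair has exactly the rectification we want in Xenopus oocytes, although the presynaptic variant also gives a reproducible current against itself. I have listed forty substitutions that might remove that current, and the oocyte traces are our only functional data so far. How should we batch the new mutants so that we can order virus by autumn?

Use the first block of time to find out whether you need new mutants. Your schedule assumes that the oocyte current will appear in mice, yet self-coupling in oocytes can be absent at detectable levels in mammalian cells. You might sacrifice good rectification to remove something harmless. Nobody knows how common this is, so budget for both outcomes.

1. Obtain HEK cells lacking Cx43 and Cx45, whose native currents could otherwise hide a leak. Check that both variants reach the membrane.

2. Decide how much same-variant conductance your circuit could tolerate.

3. Patch roughly ten pairs for each self-pairing, the intended pairing and untransfected cells. Compare currents with the untransfected group at the largest voltage difference, using rank-sum tests with a multiplicity correction.

4. If only the intended pairing conducts, and the upper bounds on leakage fall below your tolerance, shelve the substitutions. Exclude docking with Cx36 and Cx43, then order enough virus to include same-variant control mice.

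5. If the leak persists, start the mutagenesis and screen those batches in mammalian cells.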